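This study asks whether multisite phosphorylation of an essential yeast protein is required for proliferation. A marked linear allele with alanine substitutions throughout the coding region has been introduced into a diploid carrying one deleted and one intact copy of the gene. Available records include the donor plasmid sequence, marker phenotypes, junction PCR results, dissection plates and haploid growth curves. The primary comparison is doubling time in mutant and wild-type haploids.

Admit a haploid to the growth analysis only after its whole gene has been sequenced from genomic DNA. The intact homolog can restore wild-type codons during integration without altering marker or junction results, which biases the comparison toward no effect. Because the frequency is unknown, haploids from several independent transformants will be scored at every site.

Strains will be grouped by observed genotype, with reverted positions reported as untested. Those with mixed peaks will be withheld as possible carriers of an additional wild-type copy. Tetrads will be scored for viability and 2:2 segregation, and death of marked spores will prompt sequencing of the parental integrated allele.

If reversion persists, the complete allele will be expressed from its native promoter on a centromeric plasmid. Deletion haploids carrying it will be recovered by sporulation, sequenced, and compared with a wild-type control on the same vector.

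As a proxy for phosphorylation, shifted signal over total signal will be normalized to same-gel wild type in at least three independent samples. Conclusions will apply only to verified sites and tested conditions.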